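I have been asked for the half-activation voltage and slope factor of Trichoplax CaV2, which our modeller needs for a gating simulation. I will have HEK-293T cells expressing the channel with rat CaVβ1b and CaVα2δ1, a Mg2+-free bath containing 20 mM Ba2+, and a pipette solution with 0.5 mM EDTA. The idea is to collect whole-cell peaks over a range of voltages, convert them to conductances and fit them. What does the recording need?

My fit needs peaks that depend on voltage alone. In these cells, this channel is steady in Ca2+, but its Ba2+ peaks fall with successive pulses, even after 60 s rests at -100 mV. I would be handing over parameters with sweep order mixed into them.

A 50 ms prepulse to -200 mV stops that fall. The steady current will be smaller than the first Ba2+ response without it, so that shouldn't alarm me. I'll hold at -100 mV, leave 30 s between sweeps and put the prepulse immediately before every test step.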